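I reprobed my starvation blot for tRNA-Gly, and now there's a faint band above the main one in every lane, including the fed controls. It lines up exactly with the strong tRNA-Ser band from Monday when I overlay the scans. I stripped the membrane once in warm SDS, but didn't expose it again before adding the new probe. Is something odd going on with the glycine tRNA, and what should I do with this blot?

The extra band is almost certainly leftover tRNA-Ser probe, and there is no reason to think anything odd is happening to tRNA-Gly. Serine tRNAs have a long variable arm and are about ten nucleotides longer, so they run just above glycine tRNAs. One warm SDS wash can easily leave some of a strong signal behind, which fits both the exact overlay and its presence in the fed lanes.

If the two bands are well separated, you can use the blot as it is. Quantify only the Gly band, take the background from a spot clear of the Ser signal, and note the carryover.

For a clean figure, save your current scan, then pour near-boiling 0.1% SDS over the membrane and shake for 15 minutes, twice. Expose it without probe for at least as long as you used for Gly, and reprobe once it is blank. Keep it damp throughout, because drying makes probes much harder to remove.

If the band disappears after stripping but returns with the Gly probe, consider cross-hybridization or a Gly precursor. Washing about 5 °C warmer should preferentially weaken a mismatched signal. If the old signal won't strip, run a fresh blot and probe Gly first. In future, going from the weakest target to the strongest will make carryover much less noticeable.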